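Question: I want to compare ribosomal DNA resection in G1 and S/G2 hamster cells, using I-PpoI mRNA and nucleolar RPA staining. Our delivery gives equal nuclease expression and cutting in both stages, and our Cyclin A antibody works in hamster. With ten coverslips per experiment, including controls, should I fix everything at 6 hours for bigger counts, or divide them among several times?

Best answer: Most people would worry about uneven transfection, but your equal cutting covers that. My concern is the long unobserved stretch after the trigger, during which a weak responder can make up its deficit. Some yeast mutants with poor chromosome pairing look much healthier after prolonged meiotic arrest, probably because the DNA breaks they need keep accumulating.

Your G1 cells may profit from extra time too, making resection seem independent of stage. Human G1 cells show little RPA at 2 hours but acquire it from about 4, possibly because breaks persist. For hamster cells that is a suspicion to test.

Divide them, since 6 hours alone can conceal the dependence. Fix active and inactive nuclease coverslips at 0, 1, 2, 4 and 6 hours. Compare stages as soon as both are damaged and S/G2 RPA exceeds background, perhaps at 1 to 2 hours, and report delayed G1 signal on its own.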